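Dear student,

Paired pipette recording is meant to count working connections between neurons. In rat hippocampal slices it can badly undercount them, possibly because ATP and GTP escaping from the pipettes dampen transmission. Nothing looks unhealthy. The general danger is that measuring equipment brings chemicals to a process while that process is running.

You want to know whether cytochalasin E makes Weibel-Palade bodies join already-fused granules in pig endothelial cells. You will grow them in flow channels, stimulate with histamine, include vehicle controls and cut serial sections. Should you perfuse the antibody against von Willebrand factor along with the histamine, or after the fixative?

Perfused with histamine, the antibody would reach active exit sites just as pipette solution reaches active synapses. It could trap cargo, and I suspect your treated count would read high, making actin seem responsible.

My reason is what happens with phorbol ester. Cytochalasin alone leaves fused granules open for minutes without more cumulative fusion, but combined with antibody it raises the share to roughly half, probably because retained cargo stalls clathrin-mediated retrieval. Histamine and pig cells may differ.

Choose labelling after the fixative, with 10 nm gold and no permeabilisation, and score the fraction of fused granules touching another. To test my suspicion, add drug and vehicle channels with live antibody. If it interferes, the drug's effect should be larger there. Report the effect from the channels stimulated without it.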